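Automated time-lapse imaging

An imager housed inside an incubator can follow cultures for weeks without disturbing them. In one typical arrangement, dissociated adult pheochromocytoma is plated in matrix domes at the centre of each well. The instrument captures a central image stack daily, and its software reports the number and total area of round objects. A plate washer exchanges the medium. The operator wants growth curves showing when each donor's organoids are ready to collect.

Set the instrument to stitch the full well at 4×, from the floor through the height of the dome, starting at plating and repeating at least weekly. Cells from this tumour can crawl out of the gel and generate organoids beyond it after roughly a fortnight. A central stack can miss them. It may instead record the internal cell network contracting, at about a month, into a compact body that software labels a huge organoid.

Store the initial dome outline as a mask. With a constant size threshold, classify objects as organoids outside it, organoid-like structures within it, or dense clusters, and review the classes by eye. Exclude seeded aggregates and dense clusters, then plot organoids per viable cell plated for each location.

Replace the washer with gentle manual pipetting, checking the withdrawn liquid for loose organoids. Collect medium and floor washes before digesting the gel, separate the clusters, and image again to verify recovery.

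This behaviour is documented only sparsely, so crop the field only when your own stitched images justify it.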